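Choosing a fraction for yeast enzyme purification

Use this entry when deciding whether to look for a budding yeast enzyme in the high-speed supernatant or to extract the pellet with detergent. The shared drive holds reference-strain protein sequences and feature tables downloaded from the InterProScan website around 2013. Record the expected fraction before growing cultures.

An empty helix field in these tables may mean that no prediction was made. The site could silently withhold transmembrane results for sequences matching UniProt exactly, reportedly under licensing terms, yet supply them after a single substitution.

1. Mark old negatives "undetermined". Nearly all reference yeast proteins are in UniProt, and trusting a blank could mean discarding the pellet containing your enzyme.
2. Submit the original sequence directly to TMHMM and SignalP. This is the essential step, because it ensures that prediction takes place.
3. If only InterProScan is available, check that it includes those predictors and turn off precalculated lookup. Otherwise, make one conservative change clear of the ends, hydrophobic regions and active site. Either route bypasses stored matches. Log the edit and never design primers from it.
4. Include Sec61 from UniProt, unedited and edited, because the fault is sparsely documented and versions may differ. Helices in only the edited control mean the workaround is needed.
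5. Confirm both termini and review N-terminal hits, since truncation hides anchors and signal peptides mimic them.
6. Enter "predicted soluble" only when a fresh run on the whole protein finds no anchor.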